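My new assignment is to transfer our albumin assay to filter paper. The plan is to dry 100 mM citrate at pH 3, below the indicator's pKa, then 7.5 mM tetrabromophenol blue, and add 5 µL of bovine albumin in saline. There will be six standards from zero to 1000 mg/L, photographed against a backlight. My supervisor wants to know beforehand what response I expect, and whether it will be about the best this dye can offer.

The argument for that pH comes entirely from equilibria in solution, while the measurement happens in a patch of damp fibres. I can't assume that such a patch has the pH I set in the beaker. Nor does minimising background colour necessarily maximise the difference that protein makes.

Theory won't give me the direction of the error, as the explanation remains unsettled. What is known for this dye on paper is that pH 3 is on the acidic side of the optimum. I therefore expect yellow blanks and a real but shallow response, perhaps a third to a half of what's possible. It would look respectable enough that we could mistake it for the dye's limit. The evidence is narrow, so I won't promise an exact factor.

I'll propose pH 4 as the working condition, with the same amounts and separate drying. Triplicate curves at pH 3, 4 and 5, all made in one sitting and read in red after 15 minutes, should show whether the peak lies there for us. I'll rank them by slope, linear range and detection limit, and tolerate some colour in the blank. After that I'll vary the citrate in both directions, remembering that going as high as 500 mM can lose sensitivity in saline.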